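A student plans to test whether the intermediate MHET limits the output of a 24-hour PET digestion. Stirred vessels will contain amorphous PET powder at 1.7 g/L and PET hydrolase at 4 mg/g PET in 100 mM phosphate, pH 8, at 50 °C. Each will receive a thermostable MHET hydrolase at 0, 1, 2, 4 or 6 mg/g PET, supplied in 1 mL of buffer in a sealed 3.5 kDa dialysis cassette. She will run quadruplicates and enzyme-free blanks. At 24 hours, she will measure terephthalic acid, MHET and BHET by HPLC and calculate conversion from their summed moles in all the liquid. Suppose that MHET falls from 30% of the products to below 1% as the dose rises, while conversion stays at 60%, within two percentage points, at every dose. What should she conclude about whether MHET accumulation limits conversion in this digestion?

Each repeat unit of PET weighs about 192 g/mol, so 1.7 g/L can yield roughly 8.9 mM of aromatic products. At 60% conversion, about 5.3 mM has dissolved. Without the second enzyme, about 1.6 mM of that is MHET, and at the highest dose it is below about 0.05 mM. The student has therefore lowered the suspected inhibitor at least thirtyfold, with 40% of the polymer still undigested.

Could something have cancelled a real benefit? Hydrolyzing MHET releases acid, which might slow the PET hydrolase. However, the extra acid is only about 1.6 mM in 100 mM phosphate. All the digestions will drift down by several tenths of a pH unit, but they should differ from one another by less than a tenth. The added enzyme might also crowd the plastic surface, except that it is far too large to cross a 3.5 kDa membrane. Nor should the accounting mislead her. Turning MHET into terephthalic acid leaves the summed moles unchanged, and measuring all the liquid includes whatever entered the cassette.

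The membrane does raise the question of whether MHET reaches the enzyme quickly enough. Here the result itself helps. Even if all the MHET had formed at the outset, a thirtyfold fall would take about five halvings within 24 hours, or one every five hours. If it formed later, removal must have been faster still. The PET hydrolase should thus have experienced substantially less MHET for much of the run, although an early, temporary buildup remains possible.

Finally, an endpoint does not measure speed. Removing MHET might let the reaction reach 60% sooner, before it stalls because the enzyme has lost activity or the remaining polymer resists attack. Her data cannot separate those explanations, but her question concerns output at 24 hours, which she has measured directly in quadruplicate across five doses.

She can conclude with good confidence that MHET accumulation does not appreciably limit 24-hour conversion under these conditions. Removing it gives a purer terephthalic acid product, with any gain in conversion confined to a few percentage points at most.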